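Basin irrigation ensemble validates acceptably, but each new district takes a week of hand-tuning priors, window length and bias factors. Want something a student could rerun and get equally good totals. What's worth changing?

I would replace the hand-tuning with one scripted calibration, using your finished districts to set shared defaults. First try their median settings everywhere, since much of that week may buy little accuracy in seasonal totals.

Fix one window length spanning several satellite revisits, derive priors from crop type, irrigation method and ET minus effective rainfall, and estimate bias automatically over nearby rainfed cropland, where it cannot absorb the irrigation signal. If you assimilate soil moisture, input each district's watering days and hours, since modeling pulses as continuous can leave soil too dry and inflate totals. This varies, so check by simulating both with equal water. If needed, fit just one or two parameters per district, penalizing departures from the defaults.

Validate by leaving out one district at a time and comparing against metered totals. If errors match your hand-tuned ones, hand it over with one configuration file and a worked example. Otherwise, try separate defaults for flood, sprinkler and drip districts.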